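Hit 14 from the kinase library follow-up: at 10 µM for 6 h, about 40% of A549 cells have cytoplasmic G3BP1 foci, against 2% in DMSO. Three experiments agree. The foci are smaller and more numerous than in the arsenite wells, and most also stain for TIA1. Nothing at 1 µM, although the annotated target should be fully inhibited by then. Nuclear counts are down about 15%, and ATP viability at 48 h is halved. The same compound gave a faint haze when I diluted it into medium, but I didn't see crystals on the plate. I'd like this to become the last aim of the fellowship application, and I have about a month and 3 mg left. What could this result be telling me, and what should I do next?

My best bet is that these are real stress granules caused by off-target toxicity, since they need ten times the dose that should inhibit the target. Several kinase inhibitors activate GCN2 or PERK, so start with the integrated stress response. Direct inhibition of translation initiation comes next, then stress from precipitate, which needn't form visible crystals. However, G3BP1 and TIA1 also label other small puncta, such as those induced by madrasin, so call yours "stress-like granules" for now.

This week, spin the dosed medium at 20,000 g for 20 minutes and compare the supernatant with unspun medium. Lost activity implicates particles. Alongside, co-treat with 200 nM ISRIB, add cycloheximide (50 µg/ml) to other wells for the last hour, and stain for eIF3b, eIF4B and RPS6, with arsenite as the control. Canonical granules contain all three and dissolve in cycloheximide. Foci that lack them and resist both drugs are probably a different assembly. Weigh the tests together, since noncanonical stress granules can lack eIF3 or resist ISRIB.

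Next, run 1 to 10 µM at 1, 3 and 6 hours, measuring foci, phospho-eIF2α and puromycin incorporation. Check cleaved caspase-3 and washout recovery to exclude dying cells. If ISRIB blocks the foci, try GCN2 and PERK inhibitors. If only cycloheximide removes them, look at eIF4A and mTOR. An unrelated inhibitor of the annotated target is your best specificity test.

Your 3 mg makes hundreds of millilitres at 10 µM, but confirm its purity by LC-MS. Write the aim around mechanism if soluble compound gives reversible, verified stress granules before cell death. Otherwise, build it on the wider screen.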